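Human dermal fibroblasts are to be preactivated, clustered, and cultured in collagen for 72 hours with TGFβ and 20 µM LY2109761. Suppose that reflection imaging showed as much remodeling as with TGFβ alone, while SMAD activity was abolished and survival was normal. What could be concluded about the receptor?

A null result with one blocker is a net result. When an agent alters two processes with opposite effects on a measurement, large changes can sum to nothing. Thus gadolinium can understate a neuron's inward sodium leak, probably because it also blocks an outward current.

Here, lost receptor-driven remodeling can be replaced by drug-driven remodeling, so declaring the receptor unnecessary would be unjustified. LY2109761 suppresses remodeling near 2 µM, but at 20 µM induces it by itself through MEK–ERK, probably off target, without reviving SMAD or killing cells.

Repeat the measurement over a threefold series from 0.25 to 20 µM, including gels given inhibitor without TGFβ. Suppression at low micromolar doses, together with above-baseline remodeling from 20 µM alone, would identify the drug as the source.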